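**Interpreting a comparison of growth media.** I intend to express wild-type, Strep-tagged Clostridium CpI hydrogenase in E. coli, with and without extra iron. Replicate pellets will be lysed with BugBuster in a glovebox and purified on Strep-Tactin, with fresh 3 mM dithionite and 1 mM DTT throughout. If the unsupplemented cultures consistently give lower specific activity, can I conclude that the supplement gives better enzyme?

**Top answer:** Extraction stands between your treatment and your measurement, and it can inactivate a protein without preventing its purification. Low activity may then be wrongly blamed on growth. That's a real risk with a four-subunit [FeFe]-hydrogenase that B-PER lysis leaves barely active, for reasons still unknown, and which should be sonicated with DTT and FMN.

For that explanation to apply, though, the enzyme must be vulnerable to the lysis used. Yours is single-subunit CpI, which is known to stay highly active after BugBuster, and your reductants are ones that work for it. Both groups also contain the same protein, handled identically.

So yes, you could conclude that extra iron gives more activity per milligram under your conditions. Keep the BugBuster and run the comparison as planned.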